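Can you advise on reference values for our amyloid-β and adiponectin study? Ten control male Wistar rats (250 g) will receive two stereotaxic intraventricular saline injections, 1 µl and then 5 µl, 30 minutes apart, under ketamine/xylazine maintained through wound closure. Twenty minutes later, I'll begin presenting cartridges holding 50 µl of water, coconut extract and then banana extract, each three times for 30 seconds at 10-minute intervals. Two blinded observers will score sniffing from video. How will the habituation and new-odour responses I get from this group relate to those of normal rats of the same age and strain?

Your observers will be scoring a movement: the rat turns towards a cartridge, approaches it and sniffs. That requires smell, but also wakefulness, coordination and interest. A sedated rat with a perfectly good nose can give the same score as one that smells nothing.

The timing therefore matters most. You maintain ketamine/xylazine through wound closure and begin testing twenty minutes later. At surgical doses, rats commonly take roughly an hour or more to regain normal posture, and several hours to explore normally. Many of yours will probably still be recumbent or heavily sedated at the first presentation. Ketamine also blocks NMDA receptors involved in olfactory learning, so regaining movement does not guarantee normal habituation.

Recovery will then overlap with the test. Nine presentations at ten-minute intervals run from about 20 to 100 minutes after closure, with coconut starting at 50 minutes and banana at 80. Increasing arousal could flatten or reverse the decline across repeats. It could also increase sniffing at banana in a rat that cannot distinguish it from coconut, imitating a new-odour response. Wound pain and the 6 µl injected may contribute, but that volume given slowly is ordinarily tolerated and should matter much less than the anaesthetic.

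I would expect little or no early investigation, followed by weak, erratic responses as the animals wake, instead of the clear decline and rebound seen in normal rats. These would not be normal reference values, and the low scores could hide an amyloid deficit or an adiponectin benefit. Allow at least 24 hours, preferably several days if your question permits, and confirm recovery against an unoperated group. If you need to test twenty minutes after injection, implant guide cannulae about a week beforehand and inject the rats awake.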